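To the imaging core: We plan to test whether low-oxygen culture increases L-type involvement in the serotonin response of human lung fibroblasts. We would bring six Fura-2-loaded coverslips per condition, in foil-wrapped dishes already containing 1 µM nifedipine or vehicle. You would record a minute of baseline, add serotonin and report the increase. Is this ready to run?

Thanks for the details. Your conclusion would rest on a single treatment doing only its advertised job. When it also disturbs another contributor to the measurement, the comparison cannot separate them. Immunologists meet this when liposomes intended to kill abdominal macrophages travel on and kill liver macrophages as well.

In your cells, the other contributor could be a calcium response to nifedipine itself. Evidence is sparse, but 1 µM can trigger one in lung fibroblasts. It would begin under the foil, and the resulting high baseline or depleted stores could look like channel block.

Please bring the cells drug-free instead. For each oxygen condition, we'll first apply about 50 mM KCl, replacing equimolar NaCl, and then serotonin. Responsive cells that ignore potassium give little reason to try nifedipine. Where there is entry, we'll record fresh coverslips for two minutes, then throughout five to ten minutes of nifedipine from a shielded reservoir, with matched vehicle runs. We'll go on to serotonin only if the drug leaves calcium unchanged.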